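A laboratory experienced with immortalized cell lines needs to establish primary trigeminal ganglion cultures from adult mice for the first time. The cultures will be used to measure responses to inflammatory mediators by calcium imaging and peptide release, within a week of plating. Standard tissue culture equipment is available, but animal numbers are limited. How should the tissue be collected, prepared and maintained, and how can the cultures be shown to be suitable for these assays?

Use a papain and collagenase/dispase digestion, remove myelin on a gradient, and assay after two to four days. Malin, Davis and Molliver (Nature Protocols, 2007) is a good guide. Practise the dissection on surplus carcasses first.

Euthanise mice aged 6 to 12 weeks by an approved method, remove the skullcap and brain, and cut both ganglia from the skull base into ice-cold calcium- and magnesium-free HBSS. Mince, then digest at 37°C for about 20 minutes in cysteine-activated papain (20 U/mL), followed by 20 minutes in collagenase II and dispase II (about 4 mg/mL each). Triturate roughly ten times with a fire-polished pipette, avoiding bubbles. Overworking this step is the usual cause of poor survival. Spin through 12.5% over 28% Percoll at 1,300 g for ten minutes, then wash the pellet. A 15% BSA cushion is simpler, though less clean.

Expect roughly 10,000 to 20,000 neurons per mouse. Plate on poly-D-lysine/laminin, using 1,000 to 2,000 in a small droplet per coverslip, flooded after an hour or two, and 3,000 to 5,000 per well of a 96-well plate for release. Maintain in Neurobasal-A with B27, glutamine and antibiotics, half changing every two days. NGF at 10 to 25 ng/mL supports peptide content but also sensitises neurons, so keep it constant. Add 10 µM FUdR with uridine if culturing beyond three days.

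Validate with one pilot preparation. Neurons should be phase-bright, extend neurites and stain for βIII-tubulin, with a CGRP-positive subset. With Fura-2 or Fluo-4, most should respond to 50 mM KCl and roughly a quarter to a half to 1 µM capsaicin. For release, collect ten-minute basal and stimulated samples, then lyse for total CGRP. Look for a severalfold rise that disappears without extracellular calcium. Finally, confirm that inflammatory mediators enhance the response to 30 to 50 nM capsaicin.

Split each preparation across all conditions, and count independent preparations as the replicates. If release is undetectable, reduce the volume before using more mice.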